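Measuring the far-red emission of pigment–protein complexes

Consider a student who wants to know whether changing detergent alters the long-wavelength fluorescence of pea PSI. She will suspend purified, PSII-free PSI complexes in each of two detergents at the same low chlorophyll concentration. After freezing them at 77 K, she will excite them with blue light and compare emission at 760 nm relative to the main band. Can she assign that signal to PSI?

The assignment depends on what in the sample can emit. When spillover is estimated in intact leaves, direct PSII fluorescence enters the PSI channel and imitates transferred excitation. Longer wavelengths offer no simple way out, because in the State 1 leaves where this is established, Fv/Fm rises again beyond about 750 nm. Such work calls for a wavelength scan and for results quoted over a range of PSII shares.

This preparation, however, contains no PSII. There is none to emit at 760 nm and none to pass excitation to PSI. Searching for an Fv/Fm minimum would serve no purpose, and subtracting a PSII share borrowed from leaves would discard real PSI signal.

Ordinary fluorescence practice is sufficient. The student should freeze replicate samples in the same way, hold the optical settings constant and subtract the matching buffer blank from each spectrum. She should then divide the intensity at 760 nm by that at the main peak and compare the detergents, reading the signal as emission from her PSI preparation alone.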